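The Nissl stain is meant to show which cells in a tissue slice are neurons. After high-dose viral gene delivery, however, some of the sensory neurons making the most introduced protein stop taking it up, possibly because their protein synthesis is disturbed. Counting stained cells then hides toxicity.

Researchers studying synuclein deposits in mouse brain face something similar. Some deposits lack the phosphate tag normally used to find them, and these often sit in dying cells. Nobody knows why. Both methods overlook harm because the casualties are the hardest cells to recognise.

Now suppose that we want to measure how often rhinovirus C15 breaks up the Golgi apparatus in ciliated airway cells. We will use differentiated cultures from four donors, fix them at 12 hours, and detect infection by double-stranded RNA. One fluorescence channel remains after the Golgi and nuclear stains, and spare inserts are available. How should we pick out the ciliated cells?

Staining cilia is tempting, but like the Nissl signal or the phosphate tag, they could vanish from the very cells of interest. If those cells also have the most disrupted Golgi, the damage would be underestimated.

Indeed, by 12 hours this virus can disperse the acetylated α-tubulin that marks cilia, while FOXJ1, a nuclear protein of the ciliated lineage, remains. Give FOXJ1 the free channel and score the Golgi in every infected, FOXJ1-positive cell. Because laboratories have had mixed results, also stain the spares with tubulin replacing the Golgi marker, and record cilia separately. Check that infected cells with cilia retain FOXJ1, and whether FOXJ1-positive cells lack cilia more often when infected than in mock-treated cultures.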